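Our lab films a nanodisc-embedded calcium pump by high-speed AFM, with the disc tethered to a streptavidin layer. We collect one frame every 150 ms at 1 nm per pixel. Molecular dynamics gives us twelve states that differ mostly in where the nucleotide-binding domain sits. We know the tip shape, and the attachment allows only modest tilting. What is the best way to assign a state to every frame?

Train a joint classifier and denoiser on simulated scans in which the pump's pose changes with every line. Draw Gaussian offsets around the initial pose, beginning with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, and enlarge them if your frames look rougher. Use state labels and undistorted renderings as targets. Classify each frame, then orient only that state's central structure against the denoised image.

Even with your known tip and modest tilt, direct matching rewards motion-distorted edges and can pick wrong states. Support is mostly simulated, so cross-check populations independently.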